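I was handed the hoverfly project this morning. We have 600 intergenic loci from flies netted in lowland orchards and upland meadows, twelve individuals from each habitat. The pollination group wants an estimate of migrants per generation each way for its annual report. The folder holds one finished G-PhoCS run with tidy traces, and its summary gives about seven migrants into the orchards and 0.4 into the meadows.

Seven stops me. Above roughly one migrant per generation, another seed can change the size of these estimates and reverse their order, probably because the flies are close to being one population. Tidy traces may only mean that this chain stayed with one explanation. The 0.4 is equally suspect, and there is no established correction.

I'll get at least three independent chains and convert each with Nm(A to B) = M(A to B) × θ(B) / 4, using the mutation-scaled rate and recipient size. Every chain gets its own row, and conflicting chains stay unpooled. Near-zero FST would back up extensive mixing.

The cutoff rests on limited evidence, so any directional claim needs a test on our design. I would simulate our sizes, split time and sampling with one-way and equal migration at Nm of 0.01, 0.1, 1, 2 and 10, then refit in replicate, looking for missed directions and false asymmetry.

Unless both chains and simulations justify more, the report will say that gene flow is high, with its exact amount and direction unresolved.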